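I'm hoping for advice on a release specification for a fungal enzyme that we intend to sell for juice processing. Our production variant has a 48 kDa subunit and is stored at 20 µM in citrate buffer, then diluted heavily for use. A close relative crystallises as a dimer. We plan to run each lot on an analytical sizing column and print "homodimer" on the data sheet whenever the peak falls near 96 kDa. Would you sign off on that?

Keep the column for comparing lots, but establish the subunit count separately. A tidy match to a crystal can be false. The known example is bacterial: E. coli DE3 FabG, without reductant, looks tetrameric on a column although hexamers predominate. They depend on a disulfide involving a cysteine at position 167, where the K12 strain has arginine. For your fungal enzyme, I would start as follows.

Inspect the production variant's own sequence for cysteines. Load 10 µg per lane on SDS-PAGE, with and without β-mercaptoethanol, and see whether reduction eliminates a heavier band.

Whatever the gel shows, send a reference lot for native mass spectrometry at several points from 0.15 to 40 µM and for mass photometry around 100 nM. This matters most, because these methods distinguish species that a column can merge. Include samples with and without DTT if the heavier band disappeared. Since customers will dilute the product, measure after one minute, half an hour and overnight.

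Print the measured species with their variant, buffer, redox state and concentration, and list the column value as an apparent mass.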